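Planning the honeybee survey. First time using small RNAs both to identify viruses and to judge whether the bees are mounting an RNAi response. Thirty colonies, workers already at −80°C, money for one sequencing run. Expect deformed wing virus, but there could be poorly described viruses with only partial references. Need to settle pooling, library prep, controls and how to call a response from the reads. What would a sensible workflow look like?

I'd make one library per colony and sequence 10–20 million single-end, 75-base reads each.

- Pool 20–30 workers, grind frozen and extract with TRIzol, randomising colonies across batches. Keep spare bees and RNA.
- Use randomised adapters, unique dual indexes and 18–35-nt inserts. Include spike-ins, an extraction blank and a technical duplicate, since abundant deformed wing virus readily contaminates neighbours.
- Subtract host reads, assemble with k-mers around 15–21, and search by nucleotide and protein similarity. Remap to your contigs and confirm discoveries by RT-PCR.
- Call a response from a 21–22-nt peak on both strands with two-nucleotide 3′ overhangs, preferably from several hundred distinct reads. This demonstrates Dicer processing, though not protection.

If money remains, one pooled, rRNA-depleted long-RNA library will help complete partial genomes.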